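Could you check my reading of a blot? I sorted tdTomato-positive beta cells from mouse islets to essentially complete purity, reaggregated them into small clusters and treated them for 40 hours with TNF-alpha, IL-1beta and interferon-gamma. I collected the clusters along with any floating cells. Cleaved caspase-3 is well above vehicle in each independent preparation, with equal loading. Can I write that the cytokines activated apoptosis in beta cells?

Yes, you can. Attribution becomes a problem with whole islets, where cytokines kill both beta and non-beta cells and a lysate mixes their signals. There you would need to measure each population's survival separately. Your clusters were made from purified beta cells, so no other population is present to account for the band.

Go ahead with ordinary densitometry. Normalise cleaved caspase-3 to your loading control, compare it with the matched vehicle across independent preparations, and report the increase as apoptotic signalling in reaggregated beta cells under these conditions.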